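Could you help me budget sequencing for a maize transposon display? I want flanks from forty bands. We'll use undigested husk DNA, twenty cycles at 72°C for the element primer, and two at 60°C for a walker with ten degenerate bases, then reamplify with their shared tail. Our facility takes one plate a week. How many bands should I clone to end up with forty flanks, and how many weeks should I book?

Methylation is a familiar worry in maize displays because it blocks some restriction enzymes, but your DNA is never digested.

Your budget turns instead on a contest between products that amplify alike once made, but differ in how hard they are to make. If one takes a single rare success and its rival takes two, a short window strongly favors the first. Later copying roughly preserves that lead.

This is probably what happens in your reaction. The element primer supplies one end of each junction, leaving the walker to supply the other, while background must get both ends from the walker within two cycles. Candidate walker site pairs may outnumber enriched targets a hundredfold, but a budget based on that count would have you screening thousands of clones for no reason.

With so few permissive cycles, expect the discrete bands to be real junctions. Clone forty and a handful of spares for ordinary failures. At two clones per band they fit on one plate, so book one week and hold a second for repeats.

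Before cutting bands, take each template through both rounds with the element primer alone, the walker alone and the pair in round one. Only the pair should give bands, though faint control smears are normal. If the walker alone gives bands or a heavy smear, drop to one permissive cycle before you buy more sequencing.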